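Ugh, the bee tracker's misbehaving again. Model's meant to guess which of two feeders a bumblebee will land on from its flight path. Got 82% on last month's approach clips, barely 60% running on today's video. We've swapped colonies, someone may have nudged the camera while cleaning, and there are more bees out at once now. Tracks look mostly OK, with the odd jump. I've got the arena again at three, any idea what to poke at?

I'd poke at the camera first, since a small nudge moves the feeders relative to everything the model learned. Before three, rerun last month's clips to confirm you still get 82%, then try these:

- Overlay an old frame on today's. If the feeders or corners have shifted, map the tracks back with a homography from four or more fixed landmarks.
- Hand-cut about 50 of today's approaches just like the old clips, ending equally far from landing. If accuracy returns, the model is struggling with continuous video and needs an approach detector.
- Compare solo flights with crowded ones. Those jumps may be identity swaps, so if solo flights score well, tighten the maximum linking distance and drop ambiguous crossings.
- Suspect the colony last. If clean, aligned solo flights still fail, retrain with some new bees. Check too that the 82% holds when you test on whole held-out days or bees, as random clip splits flatter the score.

At three, restore the camera position and record 20 minutes with one bee at a time, then 20 with the crowd, aiming for at least 50 landings each. That separates crowding from colony and gives you retraining data either way. Before you leave, tape-mark the mount and save a reference frame for the next time someone cleans.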